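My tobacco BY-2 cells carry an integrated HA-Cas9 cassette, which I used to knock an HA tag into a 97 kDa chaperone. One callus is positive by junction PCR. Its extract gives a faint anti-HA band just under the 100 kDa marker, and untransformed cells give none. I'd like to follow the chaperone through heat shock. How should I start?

Start by establishing whose band that is, because your antibody also recognises Cas9, which untransformed cells lack. Tagged Cas9 runs around 168 kDa, and sparse evidence from Plasmodium suggests it can shed a roughly 95 kDa piece.

Test this in tobacco by running a sibling callus that has the cassette but no knock-in beside your two extracts on a long gel. The sibling must visibly express full-length Cas9. Follow only a band unique to the knock-in. If the sibling has an inseparable matching band, switch tags or use a chaperone-specific antibody.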